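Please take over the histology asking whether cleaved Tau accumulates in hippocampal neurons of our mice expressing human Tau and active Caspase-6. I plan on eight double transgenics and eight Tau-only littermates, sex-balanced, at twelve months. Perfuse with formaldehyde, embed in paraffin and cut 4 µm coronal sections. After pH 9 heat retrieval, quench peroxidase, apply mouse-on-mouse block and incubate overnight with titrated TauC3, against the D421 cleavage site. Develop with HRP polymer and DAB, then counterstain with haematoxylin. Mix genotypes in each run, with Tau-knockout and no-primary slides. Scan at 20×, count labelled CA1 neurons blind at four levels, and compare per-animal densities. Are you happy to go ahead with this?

Let's start with whether the antibody matches the protease. D421 is best known as a Caspase-3 site, and Caspase-6 also cuts Tau at D402 and near the amino terminus. A cut at D402 would remove the TauC3 epitope, so we won't see every fragment. However, Caspase-6 can cleave D421 too, and can promote activation of other caspases. TauC3 is therefore a reasonable test of whether a cleaved form accumulates, although it cannot identify the enzyme responsible.

Next we should ask what else could turn a neuron brown. TauC3 is a mouse monoclonal, so the polymer could detect endogenous immunoglobulin, particularly in damaged cells. Perfusion and the mouse-on-mouse block reduce that risk, and the no-primary slides would reveal what remains. Recognition of unrelated proteins is checked by the Tau knockout. Abundant intact human Tau is unlikely to mislead us, because the antibody strongly prefers the newly exposed terminus and the comparison littermates carry the same Tau transgene.

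Could processing create or hide the signal? Perfusion fixation leaves little time for postmortem proteolysis, and alkaline retrieval is unlikely to generate that precise end. Titration and mixed-genotype runs guard against staining differences. Neuron loss could lower the labelled density in double transgenics, but substantial thinning of CA1 should be visible with haematoxylin, and it would tend to understate accumulation. Thin sections also help us separate the tightly packed cell bodies.

I would go ahead as planned, and I am fairly confident that none of these risks warrants a change. A higher density in double transgenics would support accumulation of D421-cleaved Tau in CA1 neurons, while a null result would speak only to that fragment at twelve months.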